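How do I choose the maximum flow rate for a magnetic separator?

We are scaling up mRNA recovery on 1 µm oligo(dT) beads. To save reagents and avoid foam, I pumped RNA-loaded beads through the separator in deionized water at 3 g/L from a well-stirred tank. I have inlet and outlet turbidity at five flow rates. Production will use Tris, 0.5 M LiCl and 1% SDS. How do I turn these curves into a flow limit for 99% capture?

A breakthrough curve reflects the size of whatever enters the magnet, and loaded beads in water may enter as clumps. They can reach about 3–6 µm within minutes, depending on concentration, even in a vigorously mixed tank. In a high-salt SDS buffer like yours, they remain close to 1.1 µm. Charge screening alone suggests the opposite, but RNA probably joins beads together and SDS probably protects them. Clumps are easier to catch, so your curves could give a flow limit that loses beads in production.

I would repeat the runs this way:

1. Suspend loaded beads in production buffer, beginning with your highest concentration.
2. Calibrate a sonication probe in water using P/V = ρ·cp·ΔT/Δt, where ρ is density, cp is specific heat capacity and ΔT/Δt is the heating rate. About 0.7 K per minute corresponds to 50 kW/m³.
3. Before every run, sonicate at that power density for one minute per 0.4 L portion. Stored beads need this even if they were kept in buffer. Check that binding capacity is retained.
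4. Size the stirred feed straight away and every five minutes, and look for single beads by microscopy.
5. Continue sizing throughout separation. Clumping lowers turbidity at unchanged bead mass and also improves capture. If size drifts, sonicate again or model the measured distribution.
6. Convert turbidity to concentration using dispersed standards in the same buffer. Calculate capture as 1 − Cout/Cin, and choose the highest flow that maintains 0.99 through your intended bead load, with some margin.

The sizes above come from one kind of bead with purified RNA, so confirm them on yours. Check real lysate separately, as well as dilute wash and elution buffers, which may act more like water.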